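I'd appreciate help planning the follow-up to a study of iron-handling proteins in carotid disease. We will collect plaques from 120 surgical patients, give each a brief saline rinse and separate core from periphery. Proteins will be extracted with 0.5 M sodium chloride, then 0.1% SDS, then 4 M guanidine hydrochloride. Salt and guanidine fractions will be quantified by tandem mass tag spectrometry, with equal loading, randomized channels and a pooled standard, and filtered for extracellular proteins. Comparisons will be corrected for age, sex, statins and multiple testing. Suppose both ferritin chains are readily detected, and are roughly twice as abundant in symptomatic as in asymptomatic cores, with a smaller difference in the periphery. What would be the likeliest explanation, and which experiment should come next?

Ferritin is mainly an intracellular iron store, and synthesis of both chains rises when cells take up iron. In a plaque core, the obvious source is intraplaque haemorrhage. Macrophages ingest red cells and haemoglobin, release the iron through haem oxygenase-1 and store it in ferritin, which remains in the necrotic core when they die. Passing an extracellular annotation filter therefore does not establish that it was secreted.

Unequal serum contamination deserves consideration, since a brief rinse leaves some blood behind. However, serum ferritin is roughly 0.1 µg/mL, against about 40 mg/mL of albumin. Even a specimen containing 10% serum would gain only around 10 ng per gram, whereas iron-storing tissue holds micrograms per gram or more. Serum ferritin also contains little heavy chain. Carryover is thus a poor explanation for ready detection of both chains and a doubling concentrated in the core, and albumin and transferrin in the existing data provide a sufficient check.

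A more credible alternative is that symptomatic plaques simply contain more macrophages, with inflammation inducing ferritin independently of bleeding. This could contribute to a twofold difference. If it dominated, ferritin would follow macrophage abundance without a matching rise in iron deposits or red-cell remnants.

The likeliest explanation is real local ferritin accumulation, driven by greater previous haemorrhage and macrophage iron handling in symptomatic plaques. The next experiment should be serial-section histology on the same plaques, so an intact slice should be reserved before extraction. Sections should be stained for both ferritin chains, ferric iron by Perls' method, glycophorin A, CD68 and CD163. Ferritin should concentrate in iron-positive macrophages and adjacent debris around old haemorrhage, and adjustment for haemorrhage area should shrink the group difference. That would identify the source, although it would not show that iron caused the symptoms, since rupture itself can cause bleeding.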